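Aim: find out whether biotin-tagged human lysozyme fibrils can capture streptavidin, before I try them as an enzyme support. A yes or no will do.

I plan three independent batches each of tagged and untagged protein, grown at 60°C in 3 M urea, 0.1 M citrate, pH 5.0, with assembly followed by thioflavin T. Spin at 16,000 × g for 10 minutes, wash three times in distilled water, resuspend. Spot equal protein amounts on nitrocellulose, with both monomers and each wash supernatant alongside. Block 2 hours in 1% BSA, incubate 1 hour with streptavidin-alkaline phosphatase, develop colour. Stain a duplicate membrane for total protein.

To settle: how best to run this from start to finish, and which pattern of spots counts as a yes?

Colour on tagged fibrils, with none on untagged fibrils, would mean that the fibrils capture streptavidin through biotin.

Could spinning and washing undo that reading? They might shorten or clump the fibrils, but the biotin is covalently attached, and length hardly matters for a yes or no. Washed fibrils are also what I would use as the support. Extensive dissolution would show up as weak protein staining and persistent signal in the washes, both of which I already check.

I will grow all batches to the thioflavin T plateau, wash as planned, and spot equal amounts, about 1 μg, on both membranes. After blocking and probing, I will rinse thoroughly in Tris-buffered saline with Tween and develop all spots together with BCIP/NBT, stopping before the background rises.

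The straightforward reading holds. It is a yes if all three tagged fibril batches and the tagged monomer give clear colour, untagged fibrils and monomer stay near background at comparable loading, and the final washes are essentially blank, excluding carried-over monomer.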